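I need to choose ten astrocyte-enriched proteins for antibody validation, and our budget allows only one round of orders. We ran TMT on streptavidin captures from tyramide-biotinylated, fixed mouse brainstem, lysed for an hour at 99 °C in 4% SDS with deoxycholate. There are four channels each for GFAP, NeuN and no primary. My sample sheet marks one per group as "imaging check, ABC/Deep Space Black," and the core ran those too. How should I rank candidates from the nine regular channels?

Build the ranking on all twelve channels, once you have confirmed that the imaging samples match. Tissue stained this way can still be enriched after your lysis, probably because hot SDS unfolds avidin. Using three replicates instead of four widens confidence intervals by roughly 30%, making it easier for noise to decide what you buy.

1. Before normalizing, compare each imaging channel's summed signal with the others in its group.
2. Run PCA and draw a clustered heatmap. Each imaging sample should fall with its own group.
3. Within groups, plot log2(stained/unstained) beside the ratios between unstained channels. If center and spread are comparable, treat all four as replicates. If there is a consistent excess shift, add a staining term or drop those channels.
4. Using the retained channels, require GFAP enrichment over both no primary and NeuN, with false discovery control. Rank the survivors by the lower confidence limit of the GFAP-versus-NeuN difference.

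Overall agreement cannot guarantee that every protein is unaffected, so make sure no finalist depends on the stained channel alone. If the sections came from one mouse, these are technical replicates, and you should validate in additional animals.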